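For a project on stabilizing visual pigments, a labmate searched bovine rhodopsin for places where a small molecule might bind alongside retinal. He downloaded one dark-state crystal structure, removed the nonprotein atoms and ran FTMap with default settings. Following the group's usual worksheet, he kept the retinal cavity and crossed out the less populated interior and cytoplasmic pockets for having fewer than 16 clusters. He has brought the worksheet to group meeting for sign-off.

The crossed-out pockets need another look. The worksheet's threshold was developed for soluble proteins, whereas rhodopsin is a GPCR. In this family, even buried allosteric sites with potent ligands may attract only half that many clusters to their strongest hot spot. The retinal cavity and lipid sites probably absorb part of the fixed probe supply, and what reaches another pocket may be divided among several spots. Relative standing is the better guide, so the job should be redone as follows.

1. Collect every available structure, including activated forms, because a pocket can look weak in one conformation and strong in another. Reduce each to a single seven-helix domain and fill in absent side chains.
2. Obtain two rankings per structure: FTMap's, based on clusters per hot spot, and FTSite's, based on protein contacts made by grouped hot spots.
3. Reinstate any pocket that appears among the first three of either ranking for any structure, however modest its count. This is the change that matters most. Remember that FTMap starts numbering at zero.
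4. Give the others a second chance by combining counts from spots in a common cavity, using about 5 Å between centers as a guide. Keep those that climb into the first three, bearing in mind that this practice rests on a few examples.
5. Display the crystallographic retinal and lipids over the maps and label their sites. Let counts decide which other pockets get attention first, without writing a lower threshold into the worksheet.
6. Repeat the process on receptors whose modulator sites are established. A hot spot within 5 Å of the removed modulator counts as recovery, and misses call for admitting more ranks in that family.

Sign-off should cover a candidate list only. How often such candidates prove false is unknown, structures lacking a modulator may yield fewer true sites, and these programs cannot rule out binding against the bilayer.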